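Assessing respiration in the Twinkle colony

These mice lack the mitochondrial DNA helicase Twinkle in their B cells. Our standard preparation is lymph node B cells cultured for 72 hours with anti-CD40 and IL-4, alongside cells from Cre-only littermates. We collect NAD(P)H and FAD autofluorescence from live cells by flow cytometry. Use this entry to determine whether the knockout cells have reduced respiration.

1. Prepare unstimulated cells of both genotypes too. Stimulated knockouts may retain resting NAD(P)H levels, giving them a higher ratio despite poorer respiration, opposite to an acute block.

2. Allow 45–60 minutes in glucose-free and glucose-containing media, because fuel affects the genotype gap. Keep acquisition temperature fixed.

3. Use 355 nm excitation, reading NAD(P)H at 450/50 and FAD at 560/40 in matched subsets free of antibody interference. Report both medians and FAD/(NAD(P)H+FAD), since the ratio hides which changed.

4. Never omit oligomycin. Titrate around 10 µM and track from baseline to plateau. NAD(P)H climbs in respiring cells, so a flat trace with a high starting ratio points to deficiency.

5. Add about 5 µM FCCP next. Reversal in controls ties the rise to mitochondria.

6. Feed separate starved cells 10 mM glucose. Increased NAD(P)H and a lower ratio show that they can still use it.

7. Confirm with oxygen consumption. The inverted baseline rests on few replicates and findings elsewhere vary, so establish its direction and size for this colony.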